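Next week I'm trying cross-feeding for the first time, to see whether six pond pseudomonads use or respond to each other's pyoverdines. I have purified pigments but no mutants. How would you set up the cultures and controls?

I would test all six strains against all six pigments in a growth rescue assay. You can manage without mutants by using a small inoculum and enough chelator that each strain struggles to get started on its own pyoverdine.

1. Use 5 g/L low-iron casamino acids, 1.18 g/L K2HPO4 trihydrate, 0.25 g/L magnesium sulfate heptahydrate and 25 mM HEPES at about pH 7, in plasticware.
2. This week, test each strain with 0 to 1 mM 2,2'-bipyridyl, with and without its own pigment. Choose a dose that clearly delays growth but still allows rescue. If none works, try 100 µg/mL human apotransferrin with 20 mM bicarbonate.
3. Filter sterilise the pigments, match them by absorbance near 400 nm in the same buffer, and use about 20 µM. Check whether purification left iron or EDTA in them, since either can distort growth.
4. Grow precultures overnight without chelator, wash them and inoculate 200 µL wells at an OD600 of about 0.001.
5. Give every strain each of the six pigments, its own being the positive control. Include no-pigment, no-chelator and excess-iron controls, plus cell-free blanks for each pigment. Triplicates fit on three or four plates with water in the edge wells.
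6. Read OD600 every 15 to 30 minutes for 48 hours at 25 to 28 °C, and repeat on three separate days.

Compare the time taken to reach a set OD, since endpoints converge once strains make their own pigment. A shorter lag than the no-pigment control suggests use, while a longer one suggests that the pigment locks iron away. If one preparation helps everyone, check it for iron contamination.

For a fallback or confirmation, spread thin lawns on chelator agar and look for growth around discs carrying 10 µL of 1 mM pigment.

To look for responses beyond growth, use separate cultures in succinate medium without chelator. Add 10 µM pigment, then 2 µM freshly dissolved ferrous sulfate. This can keep no-pigment controls repressed for two days, whereas 2 µM ferric chloride can leave them producing so much that an inducer looks inhibitory. Your isolates may differ, so check those controls and raise the iron if needed. Unusable pigments can also induce synthesis by starving cells of iron, so compare with your growth results.

Follow blank-corrected fluorescence per OD (excitation 400 nm, emission 460 nm). The added pigment can swamp that signal, so confirm interesting pairs by RT-qPCR of a pyoverdine synthesis gene.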